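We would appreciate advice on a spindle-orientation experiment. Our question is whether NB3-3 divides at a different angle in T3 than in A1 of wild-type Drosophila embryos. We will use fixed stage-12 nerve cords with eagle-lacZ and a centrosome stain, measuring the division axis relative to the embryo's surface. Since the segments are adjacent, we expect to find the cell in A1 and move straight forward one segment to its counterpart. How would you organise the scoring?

Settle cell identity before measuring any angles. Moving straight forward from abdominal NB3-3 lands you on another stem cell. T3 carries five Eagle-positive neuroblasts on each side, one more than A1, and that additional cell fills the matching grid position. Its spindle tells you nothing about regional differences in NB3-3.

I would proceed as follows.

1. Include Msh and Deadpan in the stain. Both candidate cells express Eagle, but only the additional one expresses Msh. Deadpan distinguishes neuroblasts from their progeny.
2. Exclude the posterior Eagle-positive cells, NB6-4 and NB7-3.
3. Take the remaining Eagle-positive, Msh-negative neuroblast as NB3-3 in each segment.
4. In T3, confirm that it lies just lateral to the additional cell. The Eagle-positive, Msh-positive neuroblast on its outer side is NB2-4, which A1 also has.

If you want to check your shortcut, compare Msh in the two cells it selects within one embryo. A signal confined to the T3 cell exposes the mismatch. Build your two angle distributions from the cells identified in step 3.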